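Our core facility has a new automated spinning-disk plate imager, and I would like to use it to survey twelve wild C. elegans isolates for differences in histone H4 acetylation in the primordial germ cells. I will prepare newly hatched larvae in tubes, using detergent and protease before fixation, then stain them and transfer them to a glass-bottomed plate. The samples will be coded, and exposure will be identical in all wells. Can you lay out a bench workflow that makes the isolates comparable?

Most people would first optimize digestion on N2 and then run the whole panel on one timer. But strains with no known cuticle defect can differ widely: some open in 7 minutes, others take 15–30, and the odd one resists even that. The imager will record an unopened larva as dim, while a time long enough for slow isolates may destroy fast ones. Let the appearance of each tube decide when it stops.

1. Pilot every isolate, and stagger the real preparations so that you can watch them all.
2. Collect matching L1 pellets. About 5 µL is enough, and 40 µL is the limit. Wash them in water.
3. Give each exactly 2 minutes in 200 µL of freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). Dilute with 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times with egg buffer.
4. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, drawing the larvae through a 25-gauge needle a few times a minute.
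5. View 1–2 µL from every tube under a dissecting microscope every few minutes. **A tube is finished as soon as fragments and single cells, dust-like at 100×, become more numerous.** Dissociation must stay partial so that cells keep their neighbors.
6. Immediately add 900 µL L-15 with fetal bovine serum and log the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, fix, stain and plate.
7. Flag blank wells from isolates still intact at 30 minutes as failed preparations.
8. In animals with stained somatic nuclei, divide each germ nucleus's mean intensity by that of the closest somatic nucleus in the same plane. Average per animal. This presumes that somatic acetylation is alike among isolates.

The time range reflects one laboratory's experience, and its influence on staining has not been tested systematically. Plot ratio against logged time for replicates of one isolate to look for a trend.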